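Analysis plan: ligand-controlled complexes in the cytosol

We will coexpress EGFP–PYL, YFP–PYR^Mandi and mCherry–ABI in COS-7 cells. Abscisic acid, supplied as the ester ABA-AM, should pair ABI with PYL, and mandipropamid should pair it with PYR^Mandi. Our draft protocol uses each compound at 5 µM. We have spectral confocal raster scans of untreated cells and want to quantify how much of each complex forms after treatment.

We will measure both pairs under each ligand, because scoring only the intended pair would hide a leak. PYR^Mandi derives from an ABA receptor and still responds weakly to 5 µM ABA-AM, even with PYL competing. Mandipropamid should not detectably activate PYL.

1. Retain cells whose three intensities lie within threefold of each other.
2. Apply raster spectral image correlation spectroscopy. For each pair, compute max(Gij/Gi, Gij/Gj), where Gij is the cross-correlation amplitude and Gi and Gj are the autocorrelation amplitudes.
3. Fit a diffusion model to each cross-correlation. Keep weak signals that yield meaningful parameters, and assign zero when noise prevents meaningful convergence.
4. Subtract the value for unlinked fluorophores and normalize to tandem fusions, both recorded that day.
5. Titrate ABA-AM downward from 5 µM, including 200 nM, where we expect off-target binding below 10%.
6. Adopt a dose that combines tolerable leak with enough PYL–ABI binding, allowing for ABA-AM being roughly half as efficient as mandipropamid at submicromolar doses.

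These expectations rest on limited evidence, so our own titration will decide the working concentration.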